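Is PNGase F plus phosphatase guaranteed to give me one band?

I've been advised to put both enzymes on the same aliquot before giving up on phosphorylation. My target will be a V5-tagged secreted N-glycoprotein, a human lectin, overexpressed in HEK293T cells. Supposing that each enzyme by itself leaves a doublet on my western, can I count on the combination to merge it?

No, but run it, because it costs one reaction and one lane, and without it your negative digests are inconclusive.

With MYC-tagged human FJX1 overexpressed in HEK293T cells, one doublet survives Antarctic phosphatase alone and PNGase F alone, and collapses with both. Other glycoproteins and phosphatases are untested, and your lectin's bands could really differ by cleavage or O-glycans.

Make four aliquots with protease inhibitors and identical denaturation and buffers. Leave one untreated, give two a single enzyme each, and give the last PNGase F followed by phosphatase, using the supplier's conditions. Blot them together on a gel that separates the deglycosylated species. A control substrate cannot replace the last lane, since it doesn't show that your lectin was dephosphorylated.

Save the cleavage and O-glycan work for a pair that survives all the digests. If yours merges only with both enzymes, repeat that reaction with orthovanadate. Expect the inhibitor to preserve two bands, and when it does, pursue phosphorylation as their likely source.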